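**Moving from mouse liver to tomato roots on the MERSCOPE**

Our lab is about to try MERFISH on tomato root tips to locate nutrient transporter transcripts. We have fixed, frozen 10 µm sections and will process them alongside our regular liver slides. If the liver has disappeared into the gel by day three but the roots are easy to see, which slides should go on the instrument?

A difference like that probably arises because clearing uses protease and detergent, which remove proteins and lipids but leave the cellulose of plant walls intact. In young wheat inflorescences, fixed, frozen 10 µm sections remain visible for days and nevertheless give good MERFISH results. Holding your roots to the liver standard might therefore exclude perfectly usable slides.

Tomato root is a different species and organ, so test whether the same holds with a single run. Mount several spare roots, because capture varies among sections. Ahead of hybridization, assess autofluorescence in the DAPI channel, give 3–8 hours in the photobleacher in 70% ethanol, and reassess at identical settings. Clear the embedded sections for one day with proteinase K at 47 °C and for one to four days without it at 37 °C. Before loading, bleach another 3 hours if background stays high, stain with DAPI and PolyT, and look for stained nuclei.

Then compare counts per gene barcode with counts per blank barcode, which matches no RNA. Expected genes far exceeding the blanks show that detection works in visible roots. Keep the transparency endpoint for your liver, and send one root slide in as the pilot.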